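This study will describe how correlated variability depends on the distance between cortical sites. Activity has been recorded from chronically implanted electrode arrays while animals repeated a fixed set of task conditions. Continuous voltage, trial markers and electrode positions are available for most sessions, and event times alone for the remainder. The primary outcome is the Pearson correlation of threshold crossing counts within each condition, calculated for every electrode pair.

**Rationale.** Our primary analysis will use crossings detected after whitening across channels. Median referencing leaves locally shared voltage that can trigger events simultaneously on electrodes hundreds of micrometres apart. For Poisson-like counts with a shared artifact fraction c, the measured correlation is approximately c + (1 − c)r_true. Modest contamination can therefore rival the neural effect. Neither good waveforms nor a decline with distance will be accepted as excluding it.

**Screening.** We will compare each pair's fraction of crossings within ±0.5 ms against chance, estimated as the other channel's rate times 1 ms. A widespread excess will be treated as a sign of shared background.

**Whitening.** Signals will pass forward and backward through a third-order Butterworth high-pass at 300 Hz. Removing dead channels and subtracting the across-channel median will yield X. Its channel covariance, C = EΛEᵀ, will define the ZCA transform W = E(Λ + εI)^(−1/2)Eᵀ, with ε only sufficient to stabilize near-zero eigenvalues. Events exceeding 3σ in WX will then be masked in X, and C will be re-estimated to represent background. The updated W will be applied to the complete, unmasked X.

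**Detection.** Negative crossings will be taken at 6σ of the whitened background, subject to waveform inspection, and aligned to local minima. We will exclude deflections beyond 20σ and retain only the lower of any minima within 0.2 ms.

**Validation.** Because existing evidence is sparse and qualitative, we will report coincidences and correlations against distance both with and without whitening. A neural interpretation will require that excess coincidences largely vanish and that most channels preserve their rates and waveforms. Any fall in rates will prompt a rate-matched comparison, as spike loss itself weakens correlations.

**Limitations.** Pooling and drift may still increase correlations. Whitening may alter genuine submillisecond synchrony and may contribute little where coincidences start at chance. Sessions lacking voltage will be reported separately with their excess coincidences, and affected estimates will be flagged as possibly inflated.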